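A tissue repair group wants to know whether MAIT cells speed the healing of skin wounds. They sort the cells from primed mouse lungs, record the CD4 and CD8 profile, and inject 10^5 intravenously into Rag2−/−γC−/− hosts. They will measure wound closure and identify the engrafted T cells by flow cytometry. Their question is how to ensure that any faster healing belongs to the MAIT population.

Let a graft start with M MAIT cells and C conventional cells, which expand by factors g and h. Final contamination is Ch/(Ch + Mg). If h is roughly ten times g, a 1% impurity becomes nearly 10%, so sorting cannot secure attribution.

Now add depleting antibodies. A subset's final size is its starting size multiplied by its surviving fraction and subsequent growth, plus any net gain from cells changing phenotype. Predicting a double-negative graft assumes that carrying CD4 or CD8 settles this whole expression, when it shows only that antibody can bind.

The outcome must therefore come from observation. In lung, brief early treatment eliminates detectable conventional cells while leaving eventual MAIT frequency and subset proportions close to normal. Which term explains this is unknown.

Accordingly, give anti-CD4 and anti-CD8 intraperitoneally, 0.1 mg apiece, on days 2 and 6. Wound from day 14 onward, and analyse all three subsets. Skin needs its own validation, so compare contamination, MAIT numbers and subsets there with and without treatment. Include antibody-treated hosts without cells to control for effects on healing.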